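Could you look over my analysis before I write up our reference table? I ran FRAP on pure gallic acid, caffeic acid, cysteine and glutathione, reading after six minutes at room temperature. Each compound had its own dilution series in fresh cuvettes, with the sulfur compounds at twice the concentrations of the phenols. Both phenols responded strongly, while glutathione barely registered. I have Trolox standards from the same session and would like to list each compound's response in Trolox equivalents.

Your usual calculation will work. FRAP can read double or more when a small thiol and a phenol react in the same solution. Each of your cuvettes held just one compound, so that interaction could not occur and nothing needs masking.

Subtract the reagent blank, fit absorbance against molar concentration over each linear range, and divide each slope by the Trolox slope. Keep the low glutathione value, since it describes how that compound responds under these conditions. Label the entries as individual compounds, and state the reading time and temperature.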